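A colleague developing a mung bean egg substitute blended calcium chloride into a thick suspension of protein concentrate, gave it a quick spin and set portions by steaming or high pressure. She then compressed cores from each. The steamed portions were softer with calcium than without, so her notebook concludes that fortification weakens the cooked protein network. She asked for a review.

Hardness alone cannot support that conclusion. Calcium may have gelled the raw mixture enough to hold air through the spin. Steaming would merge those bubbles into voids that make cores fail early, whereas pressure would shrink them. She should photograph cut faces from every treatment and measure the gels' storage modulus at 1 rad/s, within the linear strain range, on a roughened plate. An unchanged modulus alongside larger voids suggests defects, though it does not prove them responsible. A lower modulus without visible voids would make her interpretation plausible.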